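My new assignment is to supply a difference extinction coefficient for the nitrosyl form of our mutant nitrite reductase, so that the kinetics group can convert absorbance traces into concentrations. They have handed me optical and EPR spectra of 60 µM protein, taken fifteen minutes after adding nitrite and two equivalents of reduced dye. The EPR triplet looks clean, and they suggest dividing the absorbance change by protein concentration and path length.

First I need a new sample, pushed toward full occupancy with surplus NO. A clean triplet identifies the species without telling me how many sites contain it. With so little dye, dissociated NO goes largely unreplaced. If half the sites were empty, my coefficient would be halved and every concentration derived from it doubled.

I'll let their mixture react without oxygen for half an hour, introduce 30 equivalents of diethylamine NONOate from a basic stock, and close it up for a further hour. The liberated NO favors rebinding. Their fifteen minutes also worries me, as mutants can be slow, perhaps waiting on proximal ligand release. The completed fraction is 1 − 2^(−t/t½), only about 30% if the half-life is half an hour.

Those times are provisional, so I'll confirm a steady heme spectrum, using a short path to stay on scale, and freeze an aliquot then. After subtracting dye and donor absorbance, I'll calculate Δε = ΔA/(c × l), taking c from the spin count. I'll also compare line shapes before and after donor, since it could shift the five- and six-coordinate proportions.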